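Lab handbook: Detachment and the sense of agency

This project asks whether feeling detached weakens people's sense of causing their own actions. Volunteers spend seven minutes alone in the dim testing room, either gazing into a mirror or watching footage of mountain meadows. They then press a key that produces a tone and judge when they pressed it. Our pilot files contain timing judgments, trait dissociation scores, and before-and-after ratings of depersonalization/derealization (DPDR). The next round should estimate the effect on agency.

1. Check the meadow group's own DPDR change at low, average, and high trait levels. Passive viewing can induce detachment at the latter two. If DPDR rose, similar timing across groups cannot show that dissociation leaves agency intact.

2. Give future controls a neutral factual article to read, matching room, lighting, and duration. This matters most, because a video control might hide about half the agency difference, although that figure is very uncertain.

3. Collect trait scores on another day so that the session cannot affect them.

4. Start the keypress task immediately and keep it short, since the state may fade within about ten minutes. A larger shift of perceived keypress time toward the tone indicates more agency.

5. Add an agency questionnaire. High dissociators may report low agency even after reading, so the measures can disagree.

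6. Rate DPDR and absorption separately at baseline, after induction, and after the task. Reading can raise absorption, and evidence for both this control and the timing effect is modest, so confirm that readers' DPDR stays steady.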